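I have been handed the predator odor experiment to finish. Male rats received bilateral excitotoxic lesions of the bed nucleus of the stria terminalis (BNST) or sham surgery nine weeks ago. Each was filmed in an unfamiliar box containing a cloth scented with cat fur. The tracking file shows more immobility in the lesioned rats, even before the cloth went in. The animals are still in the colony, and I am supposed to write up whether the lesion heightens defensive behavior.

Before I call this freezing, I should think about what was removed. The BNST is mostly GABAergic, so even a nonselective lesion takes away feedback inhibition of the posterior basolateral amygdala. In mice, that loss can lead to epilepsy within one to two months, and new surroundings seem to provoke attacks. My tracker would score a motionless seizure, the suppression afterward and real fear identically. I cannot assume rats share the risk, so I need to record their brain activity during the test.

First, I will have the videos coded and watch them from the moment of transfer. I will assign modified Racine stages: 1 for facial movements, 2 for head nodding, 3 for clonus of one forelimb, 4 for bilateral clonus with rearing, 5 for falling and 6 for death. I will also search the colony log for unexplained deaths.

Second, and most important, I need synchronized video and EEG in lesioned and sham rats, because subtle seizures escape the camera. Frontal and parietal skull screws with a cerebellar reference, sampled at 1 kHz, will do. After recovery, I will record several home-cage days and continue through transfer and testing in a box they have never seen.

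Third, I will set detection thresholds from baseline and sham traces, then inspect every immobile bout for spikes and for large discharges followed by flattening.

Fourth, I will report how many rats seize and calculate immobility with and without ictal and postictal time, ending each exclusion when the EEG recovers. Any surviving difference could still come from chronic epilepsy, and a brief clean recording could miss sporadic or deep events.

To ask what the BNST normally does, I will propose acute reversible inhibition or earlier testing, also with EEG. For now, my draft will say that lesions increased immobility and that seizures are a possible cause.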